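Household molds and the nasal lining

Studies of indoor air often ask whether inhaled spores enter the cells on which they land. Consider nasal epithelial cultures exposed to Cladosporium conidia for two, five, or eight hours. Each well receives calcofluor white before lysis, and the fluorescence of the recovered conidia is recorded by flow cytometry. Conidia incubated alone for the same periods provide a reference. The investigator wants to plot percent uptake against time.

That curve should be built from the positions of the conidia. Weak fluorescence can mean either that a host membrane excluded the dye or that an exposed wall stained poorly. Aspergillus conidia can stain poorly while outside bronchial cells, possibly because their germination stalls. References grown alone miss this change, whatever their age, and can make a small internalized minority appear to be a large majority. Whether Cladosporium behaves similarly must be checked directly.

Label the conidia before exposure and use one serum concentration throughout. At each harvest, fix the culture and apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes to mark host membranes. Record confocal z-stacks from below the cells to above them. In three-dimensional views, classify 100–200 cell-associated conidia per well as wholly enclosed or surface-bound. Use three wells and perform the experiment three times.

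Plot 100 × enclosed / (enclosed + surface-bound). This percentage describes the conidia remaining after washing, rather than the inoculum.

Cytometry may replace imaging only if it resolves separate populations, external conidia in coculture are bright, and both methods agree, including before appreciable uptake begins.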